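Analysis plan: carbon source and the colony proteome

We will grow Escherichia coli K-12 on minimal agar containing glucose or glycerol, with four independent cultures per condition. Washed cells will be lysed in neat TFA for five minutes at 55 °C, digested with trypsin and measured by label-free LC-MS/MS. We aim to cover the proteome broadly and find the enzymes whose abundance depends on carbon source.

Protein comparisons rest on identified peptides, and the lysis workflow can change how many of those a sample gives. That is a problem for plate-grown Staphylococcus aureus DSM 20231, where TFA gives roughly a third as many as bead-beating. Our organism is E. coli, for which TFA is a good choice, so we will use it as planned.

For each sample, cells equivalent to 2 mL at OD600 = 1 will receive 50 µL of TFA. After 5 minutes at 55 °C, we will add 450 µL of 2 M Tris base. We will keep to that time and temperature, since harsher heating can hydrolyse proteins. Routine plating will confirm inactivation.

Desalted digests will be injected at equal peptide loads, in random order, under one acquisition method. Identifications will be filtered to a 1% false discovery rate. We will compare normalised log2 protein intensities using moderated t-tests with Benjamini-Hochberg correction.

All eight samples will proceed directly through TFA lysis, and we will report the glycerol-to-glucose fold changes.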